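Living tissue brings its past into an assay. Breeders rank winter cereals by freezing leaves and measuring their chlorophyll fluorescence. Freshly cold-hardened leaves predict winter survival poorly, while undamaged late-winter leaves do better, possibly because their membranes need natural frosts first. The freezing test is identical, but the preceding weeks alter its answer.

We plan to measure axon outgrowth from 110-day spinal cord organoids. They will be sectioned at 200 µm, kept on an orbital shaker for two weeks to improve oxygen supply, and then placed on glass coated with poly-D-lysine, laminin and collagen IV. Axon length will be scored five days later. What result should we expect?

Here too, a fixed assay follows a long interval in which cells can adjust to their surroundings. The shaker takes the place of the winter field, and plating that of the freezer. The direction does not carry over, however. Waiting makes the leaves more informative, whereas brain organoid slices floated for days or weeks can fail to stick to coated glass, for reasons not established.

Suspect, therefore, that many spinal slices will drift off, and that the missing axons could be mistaken for poor growth capacity. To settle it, float slices from half a batch and leave the rest whole. Cut those on plating day, allow 1–3 hours of recovery, and compare attachment at the two-day medium change. Until then, use same-day cutting and tolerate some central necrosis. In brain organoids, the dead core usually drops out and the surviving ring sprouts.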